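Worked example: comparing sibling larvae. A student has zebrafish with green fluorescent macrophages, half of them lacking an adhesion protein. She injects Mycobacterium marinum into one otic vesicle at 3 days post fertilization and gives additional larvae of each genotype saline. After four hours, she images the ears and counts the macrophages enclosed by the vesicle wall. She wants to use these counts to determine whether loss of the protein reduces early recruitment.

Her counts are suitable for this comparison. The vesicle wall becomes a misleading boundary at 4 days post fertilization, when macrophages enter less readily and collect in the adjacent tissue, which must then be counted too. These larvae were injected at 3 days. At that age, an interior count after four hours can reveal a recruitment defect, so she can proceed with the outlines she has.

For each genotype, she subtracts the mean saline count from the mean infected count. This allows for cells that were already present or were attracted by the needle wound. She then compares the two net values, reporting their difference with a confidence interval and treating each larva as one observation.

A smaller net value in the mutants would indicate impaired recruitment. To interpret it, she should compare total macrophage numbers, because a larva with fewer cells has fewer to send. Calling the defect specific to infection would also require other stimuli, such as leukotriene B4 and tail fin amputation, and the claim would extend only to those tested.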